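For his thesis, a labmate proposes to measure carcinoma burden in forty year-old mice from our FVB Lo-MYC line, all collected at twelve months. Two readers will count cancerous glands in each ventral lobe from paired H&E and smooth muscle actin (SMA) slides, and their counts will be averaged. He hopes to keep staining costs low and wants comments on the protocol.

Most readers would begin by counting glands whose SMA outline has disappeared. Both could agree and still overcount, because this model's cribriform intraepithelial neoplasia often loses nearly all SMA without visible invasion, generally keeping some basal cells.

The protocol should make stromal extension mandatory and include keratin 5 or p63. Buds reaching stroma through SMA-free stretches belong under apparent microinvasion, whatever their basal status. Only infiltrating glands free of basal cells, confirmed further into the block, belong under unequivocal carcinoma. This is serviceable, although better accuracy hasn't been demonstrated.

To see whether he can economize, he should code lesions from several mice, including suspected microinvasion. He first calls any stromal extension carcinoma using H&E and SMA, then rescores blind with basal stains, also demanding basal loss. A lower second count cannot show which is correct, as it is expected whether or not invasion begins before basal cells vanish, a point still unresolved. If every call matches, he can reserve basal stains for doubtful foci. Otherwise, he should stain throughout and report both categories.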